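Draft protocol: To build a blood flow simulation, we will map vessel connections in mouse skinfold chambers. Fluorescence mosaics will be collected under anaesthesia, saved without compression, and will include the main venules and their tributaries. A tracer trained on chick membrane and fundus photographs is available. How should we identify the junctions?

Comments: That tracer would be working outside the material it was calibrated on, where estimates drift toward the original cases. Similarly, an egg allergen correction derived from concentrated references assumes too much recovery at trace levels. Here, broad venules could become bundles of familiar, smaller vessels, giving the simulation imaginary flow paths.

In chamber images, this tool can indeed turn one thick vessel into a network, perhaps because of its width, and count junctions repeatedly. Counts can reach roughly tenfold manual values while length and overall appearance seem right.

1. Mark pilot junctions before seeing the automated map.
2. Enlarge the widest vessels first, treating loops and cross-links inside the lumen as false.
3. Confirm that each fork has one marker.
4. If errors are common, trace the connections manually.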